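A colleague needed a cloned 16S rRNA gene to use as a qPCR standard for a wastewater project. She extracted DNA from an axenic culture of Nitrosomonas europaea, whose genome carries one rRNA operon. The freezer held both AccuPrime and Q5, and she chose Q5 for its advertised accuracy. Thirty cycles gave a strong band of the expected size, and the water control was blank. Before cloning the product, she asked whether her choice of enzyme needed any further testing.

Most people would reach for the enzyme with the highest base fidelity, and here that is the right choice. Her main risk is picking a clone that carries a miscopied base, and Q5 makes that less likely.

The same reasoning would fall short for a mixed community. There, an unfinished strand can prime on a related organism's 16S gene and be completed as a chimera. Fidelity does not predict how often this happens, and Q5 can make several times as many chimeras as AccuPrime. Because denoising removes most base errors while chimera callers miss many chimeras, enzymes for community sequencing should be compared on the chimeras they form from a mock community.

Her tube, however, held DNA from one organism with one copy of the gene. An unfinished strand that anneals to another 16S molecule finds the same sequence and is completed correctly, so a mock comparison would add nothing. She should purify the product, clone it into a vector that accepts blunt ends, and confirm the insert by Sanger sequencing in both directions.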